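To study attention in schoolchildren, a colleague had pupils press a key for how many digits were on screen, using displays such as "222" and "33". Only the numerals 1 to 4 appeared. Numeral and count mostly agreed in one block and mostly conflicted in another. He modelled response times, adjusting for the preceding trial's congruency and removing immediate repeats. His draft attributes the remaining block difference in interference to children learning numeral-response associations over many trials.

The draft's conclusion is premature, because remembering a single episode could produce this pattern. A numeral retrieves the answer last given to it, even with other displays intervening, which particularly helps congruent trials where agreement is common.

He should restore the full sequence and find each numeral's last appearance within child and block. He should then code whether that answer is currently correct (+0.5) or not (−0.5), and compare models with and without this term on identical trials. If the congruency-by-block interaction vanishes, cumulative learning is unnecessary. Results elsewhere are inconsistent, so this needs checking in his pupils.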